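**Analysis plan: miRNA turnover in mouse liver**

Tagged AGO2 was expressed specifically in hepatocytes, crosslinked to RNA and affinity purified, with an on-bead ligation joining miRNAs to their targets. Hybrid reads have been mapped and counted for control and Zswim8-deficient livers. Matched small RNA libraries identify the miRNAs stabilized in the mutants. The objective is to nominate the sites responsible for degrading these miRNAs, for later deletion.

**Site selection**

Hybrids will serve solely as binding evidence, because their numbers track expression and ligation efficiency and poorly predict degradation. Eligible sites must have perfect seed pairing, no subsequent mismatch run exceeding seven, and at least six uninterrupted pairs within the miRNA's terminal 13 nucleotides. Seed-matching and 3′-pairing segments must each have positive vertebrate phyloP. Priority will go to the most negative minimum free energy, calculated for the miRNA's 3′ region in isolation. Because performance differs among laboratories, we will check the positions of known triggers before selecting sites.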